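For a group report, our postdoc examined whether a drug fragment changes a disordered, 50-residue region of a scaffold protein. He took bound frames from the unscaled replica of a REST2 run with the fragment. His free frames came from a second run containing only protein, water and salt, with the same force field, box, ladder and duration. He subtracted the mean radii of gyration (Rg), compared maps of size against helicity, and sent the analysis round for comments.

His subtraction is sound, and he can go ahead with it.

The thing to check in an analysis like this is where the free frames came from. Trouble arises when they are the unbound moments of a simulation that contains the ligand. Such frames can be too expanded by roughly 1 Å while appearing converged, perhaps because compact conformations are preferentially captured. Subtracting them can then suggest shrinkage that never occurred.

Here the free frames come from a box with no fragment in it, run under matching conditions. Nothing could have drawn compact conformations out of that set. It is already the right reference, and it calls for no correction or additional control.

He should report the bound mean minus the free mean as planned, with the two blocking errors added in quadrature, and treat a difference within error as no detectable change in average size. His maps belong beside that number, since they can reveal a gain in compact helical states that the average conceals. As usual, the conclusions are predictions of the chosen force field.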